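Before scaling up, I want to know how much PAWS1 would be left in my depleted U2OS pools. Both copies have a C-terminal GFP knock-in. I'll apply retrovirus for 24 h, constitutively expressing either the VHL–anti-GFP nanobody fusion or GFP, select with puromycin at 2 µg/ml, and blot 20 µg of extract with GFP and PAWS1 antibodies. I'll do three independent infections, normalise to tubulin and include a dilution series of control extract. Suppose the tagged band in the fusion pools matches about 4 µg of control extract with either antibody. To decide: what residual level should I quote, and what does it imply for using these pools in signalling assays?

I'll begin with the arithmetic. If 20 µg of depleted extract matches 4 µg of control, the ratio is one fifth, provided tubulin confirms the loading. Reading it against a dilution series deals with nonlinear detection. Both copies are tagged, and the PAWS1 antibody agrees with the GFP antibody, so I see no sign that tag loss or epitope masking is exaggerating the depletion. Free GFP in the controls runs far below the tagged protein.

Could the nanobody alone, or excess VHL alone, be lowering PAWS1? Either would have to be strongly destabilising to explain an 80% loss. This kind of nanobody generally binds GFP without destroying its partner, and VHL has no obvious reason to recognise PAWS1 unaided. I think both are unlikely. Separate nanobody and VHL controls would strengthen a claim about mechanism, but they would not change how much protein is left.

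I also wonder how the remainder is distributed. A blot cannot distinguish every cell retaining 20% from one cell in five retaining everything. Puromycin at this dose should remove uninfected U2OS cells, so a fully undepleted fifth seems unlikely, although different integration sites will give some spread. That leaves the average intact and matters mainly for single-cell readouts, where PAWS1 immunostaining would be useful.

I would quote about 20% of control GFP-tagged PAWS1 remaining, or roughly 80% depletion, as a pool average with the spread across the three infections. The pools are suitable for signalling assays as a substantial partial knockdown. A reduced response would support a role for PAWS1, but an unchanged response would not exclude one, because a fifth of the protein may be enough. I would scale up, confirm the level in the passage actually assayed, and use a knockout if the question requires complete absence.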